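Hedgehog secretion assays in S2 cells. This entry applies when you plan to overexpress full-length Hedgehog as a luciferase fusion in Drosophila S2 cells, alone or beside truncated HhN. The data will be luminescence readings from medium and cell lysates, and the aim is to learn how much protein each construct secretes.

The usual choice is ordinary complete medium, but it supplies too little cholesterol for the overexpressed precursor's self-cleavage, costing you mature protein.

1. Add cholesterol concentrate to 1×, using 4 µL of 250× stock per mL. This increases cleavage and secretion of the full-length fusion.
2. Include it at induction and every medium change, because newly made precursor keeps consuming cholesterol.
3. HhN secretion does not rise with the supplement, so the medium shifts any comparison between constructs. Prepare one supplemented batch and use it for them all.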